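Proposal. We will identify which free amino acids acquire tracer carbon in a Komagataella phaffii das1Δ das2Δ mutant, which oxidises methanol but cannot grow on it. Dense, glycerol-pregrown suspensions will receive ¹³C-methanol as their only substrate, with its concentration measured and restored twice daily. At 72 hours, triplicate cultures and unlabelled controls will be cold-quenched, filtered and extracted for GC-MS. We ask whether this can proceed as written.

Review. Evaporation of the tracer is the obvious concern, but the measured top-ups deal with it. I also considered the lone endpoint, because a signal that crests early can drain away before collection. For that to happen here, incorporation would have to stall while unlabelled carbon kept entering the pools. This is probably what happens when these cells live on formate alone: they run short of energy, and most enrichment drops by 72 hours, making about 24 hours the better harvest.

Your substrate, however, is methanol. Its oxidation yields up to twice as much NADH, and non-growing cells fed on it continue to gain label over three days. Your harvest falls within that period, so the long incubation should help you to detect slowly labelled amino acids. Please go ahead with the single 72-hour harvest and the controls you describe.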